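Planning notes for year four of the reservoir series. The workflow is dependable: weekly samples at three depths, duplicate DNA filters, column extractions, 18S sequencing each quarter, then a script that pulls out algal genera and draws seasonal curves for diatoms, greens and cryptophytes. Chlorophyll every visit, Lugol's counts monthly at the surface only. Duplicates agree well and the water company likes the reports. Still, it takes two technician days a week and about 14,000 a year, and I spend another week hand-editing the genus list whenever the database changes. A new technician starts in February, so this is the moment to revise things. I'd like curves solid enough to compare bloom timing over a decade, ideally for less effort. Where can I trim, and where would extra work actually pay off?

I'll keep the weekly visits and trim the work per visit, since bloom timing depends most on sampling frequency. Before February, I'll thin the existing three years of data and accept cuts that shift onset and peak dates by less than a week.

- Duplicates can go first. I'll still collect both, but freeze the second and extract only one in ten, nearly halving extractions and libraries.
- Depths come next. One should do while the reservoir is mixed, with all three during stratification, retaining any intake depth the water company needs.
- Sequencing can drop to once or twice a year if reporting allows, with blanks and the same mock community on every run.
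- Hand-editing should stop. I'll keep ASV sequences, select groups by higher taxonomy from a fixed PR2 release, and reclassify the whole series together when I upgrade.

Extra effort belongs in abundance measurements, because one group's read share can fall simply when another blooms. I'll preserve Lugol's samples weekly at each reported depth and count the additional ones around bloom rises and peaks within a few months. A temperature logger chain would also help explain shifts in timing cheaply.

I'll date cryptophyte blooms from counts of chloroplast-bearing cells, labelling their reads as pigmented and colourless combined. Even with the heterotrophs CRY1 and Goniomonas removed, colourless relatives may hide under photosynthetic genus names and distort timing. To see whether that happens here, I'll check each season for a year with a general cryptophyte FISH probe, scoring cells for plastid fluorescence.

I'll fix one definition of onset now, and leave primers, filters and extraction chemistry alone, since changes could masquerade as trends. The new technician gets a written protocol and, ideally, a month of side-by-side sampling.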